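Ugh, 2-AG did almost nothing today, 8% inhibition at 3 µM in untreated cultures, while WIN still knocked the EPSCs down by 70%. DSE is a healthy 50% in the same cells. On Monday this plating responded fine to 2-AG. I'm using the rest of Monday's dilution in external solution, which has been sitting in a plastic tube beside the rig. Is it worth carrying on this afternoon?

Yes, carry on, but throw out Monday's dilution. 2-AG in aqueous solution rearranges to 1-AG, oxidizes and sticks to plastic, so after even a day you have little idea what you're applying. Normal WIN and DSE responses show that the receptors and downstream signaling are fine.

1. Make 3 µM from a frozen stock aliquot immediately before applying it, preferably in glass, with solvent at or below 0.1%. Make a new dilution for each cell, as isomerization begins within minutes at physiological pH.

2. Rinse the reservoir and prime the line with the fresh solution. If WIN went through it, replace the tubing or use a clean line, because WIN lingers and could occlude the response.

3. Test one untreated cell on a new coverslip that hasn't seen WIN. Confirm DSE, let the EPSC recover, then apply 2-AG for a few minutes until it plateaus. If inhibition matches Monday's, get on with the experiment.

4. If it's still weak, check delivery, especially if 2-AG has its own line. Confirm the flow and outlet position, and keep the tubing short. Fatty acid free BSA at about 0.1% reduces losses, but it also changes the free concentration, so I wouldn't introduce it halfway through a dataset.

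5. If delivery is fine, try an unopened aliquot or another lot, since the stock may have suffered from repeated warming. Failing that, spend the afternoon on DSE or WIN experiments so the cultures aren't wasted.

Exclude today's 2-AG measurements made with the old tube, along with any others taken after it had been sitting, and note the reason. This matters most for treated cells, where a dead solution would look like desensitization. The DSE and WIN results should still be usable.

For future runs, keep single-use aliquots in acetonitrile at −80 °C, ideally under argon or nitrogen, and include an untreated cell each day to show that the drug is working.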